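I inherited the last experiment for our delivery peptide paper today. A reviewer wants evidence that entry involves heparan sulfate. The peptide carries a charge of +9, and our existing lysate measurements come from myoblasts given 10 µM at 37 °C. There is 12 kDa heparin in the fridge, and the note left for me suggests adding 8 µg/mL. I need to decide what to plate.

Ordinarily I would add one dose and expect blocking, but long chains can aggregate excess peptide and raise uptake severalfold, probably through endocytosis. Here 8/12 gives 0.67 µM chains, or 15 peptides per chain, against a charge-based capacity near 55/9, or six. Such doses can also inhibit, so I cannot predict the direction. I'll run 0, 3, 8, 20, 60 and 150 µg/mL, using the top two as competition controls. If uptake rises, I'll check for particles, reversal at 4 °C and loss of the boost with short fragments.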